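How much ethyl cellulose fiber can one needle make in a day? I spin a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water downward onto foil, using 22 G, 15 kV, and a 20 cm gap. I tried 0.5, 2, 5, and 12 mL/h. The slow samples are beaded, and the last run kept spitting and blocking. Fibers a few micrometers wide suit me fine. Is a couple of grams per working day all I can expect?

Spinning quality in this system falls and then rises again as feed increases, so a series ending at 12 mL/h cannot reveal the upper limit. At 100–150 mL/h, an ordinary needle can deliver around twenty grams an hour.

You might expect a puddle, but the product is typically porous, bead-free microfiber that is more even than slow-spun material. Rapid feeding probably prevents the tip from drying, and escaping ethanol may precipitate the polymer in midair.

With the rig in a fume hood, the foil grounded, and a pump that can take the pressure, add runs at 30, 60, 100, and 150 mL/h. The first two may spin only intermittently. Keep going until the cone pulls back inside the needle and the jet steadies.

Collect ten minutes at each setting, vacuum-dry, weigh, and take electron micrographs. Use the quickest setting that reproducibly gives a stable jet and distinct fibers without beads. Those repeats matter because the window is known from just one recipe and setup. Also expect a more fragile mat.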